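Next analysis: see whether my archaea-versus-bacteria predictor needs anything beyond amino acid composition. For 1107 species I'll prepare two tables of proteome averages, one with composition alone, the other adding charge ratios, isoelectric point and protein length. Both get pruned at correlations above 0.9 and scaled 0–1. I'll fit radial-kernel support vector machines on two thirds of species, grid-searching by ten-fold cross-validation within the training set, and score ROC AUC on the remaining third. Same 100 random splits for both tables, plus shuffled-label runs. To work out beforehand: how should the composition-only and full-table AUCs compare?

Let's count what the second table adds. Charge ratios follow from composition, and average isoelectric point largely does, so length is the main new information. Meanwhile, each proteome averages roughly a million residues, giving very precise frequencies, and we have about 740 training species for about 20 features. Archaea and bacteria differ enough in composition that we should already be near the AUC ceiling.

Could the classifier decide the result? A radial SVM handles smooth combinations such as ratios well, and we tune it separately for each table on identical splits. Another algorithm might move both scores slightly, but is unlikely to uncover a large gap.

Close relatives will also straddle the splits, flattering both scores and reducing the room for improvement. That limits claims about unfamiliar lineages, for which we would hold out whole clades, but leaves this comparison fair.

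We should expect both AUCs to be very high, roughly 0.98 to 1, with paired differences of perhaps a few thousandths and shuffled runs near 0.5. That would mean composition is sufficient for this prediction, even though the added features may be informative on their own.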